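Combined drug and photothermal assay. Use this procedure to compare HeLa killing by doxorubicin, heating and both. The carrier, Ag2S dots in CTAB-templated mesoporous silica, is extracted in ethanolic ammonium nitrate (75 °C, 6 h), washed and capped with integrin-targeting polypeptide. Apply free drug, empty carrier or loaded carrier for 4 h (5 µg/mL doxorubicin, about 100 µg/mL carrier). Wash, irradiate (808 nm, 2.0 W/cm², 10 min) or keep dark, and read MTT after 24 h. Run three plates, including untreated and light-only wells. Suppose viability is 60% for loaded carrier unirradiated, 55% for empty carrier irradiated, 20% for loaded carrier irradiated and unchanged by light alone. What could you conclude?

Let's start with the carrier, because leftover CTAB could kill cells by itself. Ammonium nitrate extraction was developed for ordinary mesoporous silica, and relies on open pores and a template held electrostatically, which ammonium can displace. Our shell has both properties, and we extract before capping. The Ag₂S dots are extremely insoluble, so they should release little silver. For the carrier to explain much of the killing, it would need to cost us roughly 20 points of viability or more, which is unlikely after this extraction. Our dark, empty-carrier wells will show that directly.

MTT, in turn, assumes that the material adds little colour of its own. Our particles absorb light, but we wash most away, and the remainder is similar across carrier groups, so it is unlikely to create these large differences.

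Now we multiply the surviving fractions. Independent drug and heat effects predict 0.60 × 0.55, or 33% viability, and we observe 20%. Any carrier toxicity would be counted twice in that product. If the dark carrier gave 90%, for example, the corrected prediction would be about 37%, widening the gap.

We can conclude that the loaded carrier reduces MTT viability by about 40%, carrier-mediated heating by 45%, and the combination by 80%, while light alone does nothing detectable. The combination beats either treatment and exceeds independent action by about 13 points, supporting modest synergy at this dose if the gap holds across the three plates. Claiming an advantage over free doxorubicin needs that arm's value, and general synergy needs a dose series.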